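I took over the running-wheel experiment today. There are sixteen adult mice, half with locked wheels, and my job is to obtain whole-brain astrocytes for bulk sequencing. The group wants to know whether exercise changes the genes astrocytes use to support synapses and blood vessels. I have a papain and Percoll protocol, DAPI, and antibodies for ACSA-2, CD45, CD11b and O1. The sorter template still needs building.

The standard template would take live singlets, drop CD45, CD11b and O1, and accept everything above the ACSA-2 fluorescence-minus-one control. Its weakness is that it includes intermediate events carrying neuronal and endothelial RNA. Those transcripts would look just like the synaptic and vascular effects we hope to find.

I am tempted to worry only about vessels, since adult neurons mostly die in preparation. But a library needs only RNA, and a fragment with no nucleus can be DAPI-negative. Whether fragments really are the source is unsettled.

So I will keep the exclusions and collect ACSA-2-high cells alone. To find the lower edge, I will overlay high and intermediate events on forward and side scatter, where they should look different.

First I'll run qPCR on unsorted, high-only and pooled high and intermediate material. I want Aqp4 enriched, with Snap25, Tubb3 and Pecam1 very low, and I'll move the edge up if they persist. Runners and controls then get the same rule. I may sacrifice some dim astrocytes and will say so in the methods.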